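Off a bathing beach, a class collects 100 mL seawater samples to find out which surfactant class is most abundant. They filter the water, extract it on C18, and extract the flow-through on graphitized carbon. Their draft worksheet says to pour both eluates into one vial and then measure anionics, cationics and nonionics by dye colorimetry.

Question 1: Merging eluates is customary but distorts these readings. Why?

Answer: It reunites anionics, mostly from C18, with cationics, mostly from carbon. Anionics mask cationics, and cationics make nonionics read high.

Question 2: What should the worksheet say?

Answer: Dry and redissolve each eluate in its own vial. Test both for all three classes, since the cartridges separate them only partly.

Question 3: When are the results combined?

Answer: They are combined last. For each class, multiply each extract's blank-corrected concentration by its volume, add both products, and divide by 100 mL.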